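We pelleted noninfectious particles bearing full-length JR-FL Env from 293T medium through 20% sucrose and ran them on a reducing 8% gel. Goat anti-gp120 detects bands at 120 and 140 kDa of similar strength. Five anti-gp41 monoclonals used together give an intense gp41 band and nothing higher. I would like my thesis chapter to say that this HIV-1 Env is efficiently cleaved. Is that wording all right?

Not yet, because about half your Env signal may be precursor. Uncleaved gp160 can run at 140 kDa and escape all five antibodies despite their intense gp41 staining. Probe a sister blot for the membrane-proximal external region using 2F5 at 2 µg/ml, having verified your clone's epitope. Include Env-free particles and a comparable amount of gp160, which must be visible for a negative to count. Any specific staining of the top band alone points to precursor. Follow up with PNGase F and lectins, and for now write "gp120 and putative uncleaved gp160."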